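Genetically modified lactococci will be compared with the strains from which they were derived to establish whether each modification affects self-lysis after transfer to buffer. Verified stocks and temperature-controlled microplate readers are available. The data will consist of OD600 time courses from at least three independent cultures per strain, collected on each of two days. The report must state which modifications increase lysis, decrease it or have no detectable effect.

**Conditions.** Every washed suspension will be assayed in four ways: buffer at 30 °C, buffer at 37 °C, and buffer containing 0.05% Triton X-100 at each temperature.

**Main contrast.** Particular weight goes to derivative versus parent at 37 °C in buffer alone. Cooler suspensions often lyse too slowly to separate strains. Triton solves the speed problem, but its action on membranes can abolish the very difference being sought. Raising the temperature increases lysis without adding detergent.

**Calculation.** The outcome is 100 × (1 − ODt/OD0), where ODt and OD0 are the blank-corrected current and initial readings. Strain differences will be judged against variability among independent cultures, without pooling conditions.

**Decision rules.** A finding of no detectable effect requires appreciable lysis in the warm, detergent-free wells, and runs will be extended if necessary. A reproducible difference there will count even when the other three conditions show none. Differences that remain in Triton will direct follow-up toward hydrolases or the cell wall.

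**Scope.** Masking has a narrow evidence base, so the four conditions will serve to check for it in each background. Conclusions will apply only to non-growing cells in buffer.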